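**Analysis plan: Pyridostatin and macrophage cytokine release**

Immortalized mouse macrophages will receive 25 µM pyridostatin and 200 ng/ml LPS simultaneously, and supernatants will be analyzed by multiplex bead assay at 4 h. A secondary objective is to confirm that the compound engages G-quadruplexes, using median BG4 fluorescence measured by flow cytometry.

Engagement would ordinarily be tested under the assay's co-treatment, but that can miss an active ligand. In at least one such line, simultaneous LPS cancels the BG4 increase while cytokines remain suppressed.

We will therefore stain vehicle, ligand, LPS and combination groups in three independent experiments. Failure of ligand alone to raise fluorescence will trigger troubleshooting. The combination will be reported against LPS whatever the outcome, and cytokine loss will not be ascribed to quadruplexes from these data. Our primary contrast will be pyridostatin versus matched vehicle in unstimulated cells.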